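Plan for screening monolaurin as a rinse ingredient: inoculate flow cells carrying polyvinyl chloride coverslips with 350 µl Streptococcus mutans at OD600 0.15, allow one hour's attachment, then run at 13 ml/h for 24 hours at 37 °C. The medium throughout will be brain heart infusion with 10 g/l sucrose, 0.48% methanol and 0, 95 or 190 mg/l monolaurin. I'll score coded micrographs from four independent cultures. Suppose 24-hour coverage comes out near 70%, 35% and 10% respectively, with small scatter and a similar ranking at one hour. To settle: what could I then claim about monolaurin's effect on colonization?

The methanol deserves a look, since a solvent can affect bacterial membranes and attachment. At 0.48%, roughly 0.12 M, it is well below the several percent usually needed to hinder bacterial growth. More decisively, it is present at the same concentration in all three conditions, including the zero-monolaurin control, which reaches 70% coverage. Any effect of its own is already in that baseline, so it cannot account for a stepwise fall that follows the monolaurin dose.

I could therefore claim that monolaurin reduces S. mutans colonization of polyvinyl chloride in a concentration-dependent way under these sucrose-rich flow conditions. Relative to the vehicle control, 24-hour coverage would be halved at 95 mg/l and reduced by about 86% at 190 mg/l. Coded scoring and small scatter across four independent cultures would make differences this large convincing. I would report means and confidence intervals with the culture as the replicate, averaging the fields within each flow cell.

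The similar ranking at one hour would show that the effect begins during initial attachment and is still evident after a day of flow. I would describe it as reduced surface colonization, since coverage does not distinguish weaker adhesion from growth inhibition or killing. That would be a clear positive in this screen with continuous exposure, and good reason to advance monolaurin to brief, rinse-like treatments on saliva-coated hydroxyapatite.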